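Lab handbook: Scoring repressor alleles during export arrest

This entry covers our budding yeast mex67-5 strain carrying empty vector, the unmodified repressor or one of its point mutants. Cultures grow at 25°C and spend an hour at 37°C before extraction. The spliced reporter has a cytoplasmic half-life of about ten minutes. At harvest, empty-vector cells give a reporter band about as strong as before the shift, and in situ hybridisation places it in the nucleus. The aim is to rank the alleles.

Most people would simply compare each allele with empty vector in this strain, and here that is correct. The comparison fails when the nuclear exosome degrades retained mRNA until the control has little left to repress. That calls for mex67-5 rrp6Δ. Our reporter stays abundant during arrest, so the deletion is unnecessary.

1. Grow cultures selectively to early log phase and take a baseline sample, because a constitutive repressor acts before the block.
2. Shift to 37°C for the usual hour. Six half-lives should leave only about 2% of the old cytoplasmic reporter.
3. Measure spliced and unspliced RNA separately against SCR1, within the quantitative range. Both forms decay, so their ratio alone does not measure splicing.
4. Calculate 1 − S(allele)/S(empty vector), where S is normalised spliced RNA. Match temperature and time so that only the construct differs.
5. Rank the alleles and compare with baseline repression to see what changes during arrest.

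Reports on the loss of retained RNA vary between labs, so check the empty-vector band in every run and for each new target.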